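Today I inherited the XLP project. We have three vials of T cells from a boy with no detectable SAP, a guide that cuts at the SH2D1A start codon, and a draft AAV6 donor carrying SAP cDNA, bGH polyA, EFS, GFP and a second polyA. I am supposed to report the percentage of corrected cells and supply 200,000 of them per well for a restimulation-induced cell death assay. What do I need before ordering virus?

Above all, I need a different donor. With EFS driving it, GFP tells me only that the donor is present. At this locus, that layout can turn half the cells green with essentially no SAP. EFS may suppress the native promoter, and a polyA need not protect it. The evidence is thin and the mechanism untested, so I will let a SAP stain decide.

I will order SAP cDNA without its stop codon, followed by P2A, GFP, WPRE and polyA, between arms of about 850 bp, with no internal promoter. Green will then depend on the same transcript as SAP. The genome must stay below about 4.7 kb, so I will leave out the full native 3′ UTR, since going oversize can cost much of the editing.

I will pilot in the patient's cells, where no wild-type SAP can hide a failure, with healthy, unedited and donor-only controls. After intracellular staining, I will subtract the unedited background from the SAP-positive fraction and divide by the GFP-positive fraction. I can trust GFP only if that ratio is near one. I also want SAP intensity to resemble that of healthy cells.

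If the ratio is low, I will run junction PCR or ddPCR with one primer outside the homology arm. Frequent correct integration without SAP means redesign, because neither sorting nor extra cells would fix it.

Cells per well will be 200,000 divided by the measured SAP-positive fraction, so a fraction of 0.40 would mean 500,000.

To save vector, I will titrate AAV6 in serum-free medium, adding it two hours before electroporation and restoring serum about four hours after adding it.

Finally, I will run the death assay on both bulk and GFP-positive cells. The response is cell-intrinsic, so bulk rescue should be roughly proportional to the corrected fraction.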